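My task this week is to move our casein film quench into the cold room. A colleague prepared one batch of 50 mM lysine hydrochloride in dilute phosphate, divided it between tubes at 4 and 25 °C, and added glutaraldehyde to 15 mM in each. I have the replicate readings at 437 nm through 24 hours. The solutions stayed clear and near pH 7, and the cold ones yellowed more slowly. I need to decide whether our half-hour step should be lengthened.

The plain reading is that cooling slows the reaction. Is anything else changing? Slow color can have another cause when lysine hydrochloride doses differ, because a larger dose also carries more salt, which can offset the extra amine. Here every tube came from one batch at one concentration. Lysine and chloride are identical at both temperatures, so salt differences cannot explain the gap. I can treat this as an ordinary temperature comparison and lengthen the step.

First, I'll subtract the baselines and plot the replicates against time, making sure that their scatter is small beside the difference between temperatures.

Second, I'll read off the mean absorbance at 30 minutes and 25 °C. That is the amount of color our present procedure reaches, and it gives me a target. I'll keep both curves on the same absorbance scale, since the cold tubes may not have finished by the last reading.

Third, I'll find when the 4 °C curve reaches that target. If the crossing falls in a long gap between readings, I'll repeat the cold run with closer sampling there, watching for condensation on the cuvette. That time becomes my provisional cold quench.

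Fourth, I'll try it on real films alongside films handled the usual way, with the same wash for both. Cross-linking continues during quenching, and cooling need not slow the two reactions equally. I want the final stiffness to be acceptable and to stay put after washing.

Finally, I'll compare residual aldehyde directly if the films' intended use makes it important. Equal color does not guarantee equal capture, because some products are colorless, and I would follow the direct result if they differed.

The lysine concentration can stay as it is. I'll enter the new temperature and the verified waiting time in the protocol.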